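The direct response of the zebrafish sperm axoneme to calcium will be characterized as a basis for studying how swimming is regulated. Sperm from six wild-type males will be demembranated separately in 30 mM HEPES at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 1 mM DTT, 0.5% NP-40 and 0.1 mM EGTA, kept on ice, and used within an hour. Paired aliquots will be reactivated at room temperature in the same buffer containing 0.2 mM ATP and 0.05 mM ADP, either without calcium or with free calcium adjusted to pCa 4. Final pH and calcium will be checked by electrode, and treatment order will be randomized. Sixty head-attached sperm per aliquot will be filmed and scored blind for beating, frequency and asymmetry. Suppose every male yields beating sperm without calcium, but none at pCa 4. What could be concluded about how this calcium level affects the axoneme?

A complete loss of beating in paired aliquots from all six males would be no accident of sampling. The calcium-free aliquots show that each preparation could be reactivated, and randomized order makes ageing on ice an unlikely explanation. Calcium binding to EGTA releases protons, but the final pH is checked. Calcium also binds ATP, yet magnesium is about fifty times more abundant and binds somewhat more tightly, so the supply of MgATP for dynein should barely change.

An equal supply does not ensure that the concentration suits both conditions, however. In demembranated zebrafish sperm, it has been found experimentally that more ATP speeds the beat but reactivates fewer cells, especially in calcium. At pCa 4, 0.2 mM can leave them all still while some in EGTA continue, whereas about 50 µM supports beating. This does not follow from the binding chemistry. Its mechanism is unknown, and the cutoff is too thinly established to adopt without a local test.

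The supposed result would therefore show only that sperm fail to beat at this combination of calcium and ATP. It would not establish that pCa 4 by itself arrests the axoneme.

Before the main series, paired aliquots should be reactivated at 50, 100, 150 and 200 µM ATP, with ADP fixed at 50 µM, both without calcium and at pCa 4. The fraction beating should be scored separately from frequency. The level giving the most steadily beating cells in calcium, probably near 50 µM, should then be used in both arms for all six males. Under those conditions, the expected response to calcium is a slower and more asymmetric beat.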